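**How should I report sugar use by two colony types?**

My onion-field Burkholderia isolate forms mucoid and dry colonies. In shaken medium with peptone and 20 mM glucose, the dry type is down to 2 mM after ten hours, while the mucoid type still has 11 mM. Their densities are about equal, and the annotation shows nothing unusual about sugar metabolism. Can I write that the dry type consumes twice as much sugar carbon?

Not yet, because the missing glucose may still be in your flasks as gluconate. Burkholderia can convert from roughly a third to most of its glucose this way, depending on colony type, and eat it later, even with no glucose dehydrogenase annotated. That range may not hold for your isolate, so assay both compounds over time, checking for 2-ketogluconate too. Carbon consumed is six times the drop in their combined concentration. If your dry culture contained 16 mM gluconate and the mucoid one 7 mM, each would have consumed just 12 mmol/L of carbon.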